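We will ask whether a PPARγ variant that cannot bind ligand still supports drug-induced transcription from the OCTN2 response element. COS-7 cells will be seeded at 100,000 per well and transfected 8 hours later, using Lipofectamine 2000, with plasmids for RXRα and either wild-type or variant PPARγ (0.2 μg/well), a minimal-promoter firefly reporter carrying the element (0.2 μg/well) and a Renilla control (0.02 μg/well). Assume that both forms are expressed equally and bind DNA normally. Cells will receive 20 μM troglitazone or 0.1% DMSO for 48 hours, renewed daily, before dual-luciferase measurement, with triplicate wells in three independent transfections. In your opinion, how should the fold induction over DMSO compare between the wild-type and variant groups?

Let's follow one COS-7 cell. It attaches, takes up the plasmids and starts making receptor, which pairs with RXRα on the element. Troglitazone arrives and diffuses in. Wild-type PPARγ binds it and recruits coactivators, while the variant sits on the DNA without sensing it. Daily renewal keeps the drug present, so we lyse a cell that is still being stimulated.

Could the cell's own PPARγ respond instead? To blur our comparison, it would have to rival the transfected receptor for the element. But COS-7 cells have little functional PPARγ, and those that took up reporter generally also took up receptor plasmid. Abundant variant occupies the sites, so we expect a small residual response at most.

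Is the cell still healthy after two days? Troglitazone at 20 μM may slow its growth, but both groups experience that, and Renilla corrects for much of it. We would worry only if Renilla fell sharply with drug.

So we expect clear induction with wild type, as a rough estimate a few-fold, and about onefold with the variant. We normalise each group's firefly/Renilla ratio to its own DMSO wells, since basal activity may differ. The variant should not support appreciable drug-induced transcription.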